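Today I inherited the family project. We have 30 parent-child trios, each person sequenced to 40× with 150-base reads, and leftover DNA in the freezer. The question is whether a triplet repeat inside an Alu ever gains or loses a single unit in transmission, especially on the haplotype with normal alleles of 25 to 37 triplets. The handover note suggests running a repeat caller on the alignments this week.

How many reads would actually measure my longest allele? I multiply half the depth by the fraction of read positions that span it. For 111 bases and two 10-base flanks, that is 20 × (150 − 111 − 20)/150, or about 2.5. Adjacent homopolymer and Alu flanks will reduce that. Standard callers could get most of my long-allele carriers wrong. HipSTR often reports just the short allele, and I cannot assume ExpansionHunter errs the same way.

Could I follow up only the odd trios? No, because an allele missed in both parent and child looks perfectly Mendelian. All 90 people need long-read amplicons, while the alignments will supply SNP haplotypes.

I will run long-range PCR from unique flanks, photograph the gel, and sequence purified products to around 3,000 nanopore reads through the repeat each. Everyone gets the same basecalling model and TRGT boundaries. I will inspect reads for stutter and dropout.

Depth alone will not make those counts exact, and I do not know our setup's offset. I will send a subset, including apparent changes, for capillary sizing before claiming any single-unit event.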